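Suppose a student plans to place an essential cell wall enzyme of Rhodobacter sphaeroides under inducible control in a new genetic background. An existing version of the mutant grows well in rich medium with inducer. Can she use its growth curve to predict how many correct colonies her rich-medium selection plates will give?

A correct colony requires both recombination and survival through construction. For N cells plated, a recombinant fraction f, and a probability s that a new recombinant forms a colony on that medium:

Expected correct colonies = N × f × s.

The growth curve describes descendants of a cell that already survived, so it cannot supply s. Caulobacter OpgH strains can fail construction in a medium that later supports them, though the evidence is brief. In Rhodobacter this is only a possibility.

Splitting one mixture equally holds N × f constant, so verified yields compare s. She should plate on rich and minimal media with identical inducer and selection, and genotype about 24 colonies from each.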